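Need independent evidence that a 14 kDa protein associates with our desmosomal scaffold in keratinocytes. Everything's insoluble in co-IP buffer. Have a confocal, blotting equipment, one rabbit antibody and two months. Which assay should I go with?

I'd use an in situ proximity ligation assay, which works in fixed cells, so solubility doesn't matter. It needs two antibody species, so put a small HA or FLAG tag on whichever protein your rabbit antibody doesn't recognize, and buy a mouse anti-tag antibody and a kit. If that would mean tagging a huge scaffold, buy a mouse monoclonal against it instead.

Spend the first month getting low expression and clean ordinary immunofluorescence. Give the cells 24 to 48 hours in 1.2 to 1.8 mM calcium to form desmosomes, and compare cold methanol with 4% paraformaldehyde. Then run three independent experiments, counting spots per length of cell border.

Include each primary alone, untagged or knockdown cells, a known partner, and an unrelated junctional protein at a similar level. That last control matters most, because borders are crowded. A positive result shows proximity within about 40 nm, which supports association without proving direct binding.

If the antibody won't stain, crosslink cells with about 1 mM DSP for 30 minutes, solubilize in 1% SDS without reducing agent, dilute tenfold into Triton buffer and immunoprecipitate, reducing before the gel. If your original evidence was already proximity based, a stronger complement is to target a scaffold fragment to mitochondria and see whether the small protein follows.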